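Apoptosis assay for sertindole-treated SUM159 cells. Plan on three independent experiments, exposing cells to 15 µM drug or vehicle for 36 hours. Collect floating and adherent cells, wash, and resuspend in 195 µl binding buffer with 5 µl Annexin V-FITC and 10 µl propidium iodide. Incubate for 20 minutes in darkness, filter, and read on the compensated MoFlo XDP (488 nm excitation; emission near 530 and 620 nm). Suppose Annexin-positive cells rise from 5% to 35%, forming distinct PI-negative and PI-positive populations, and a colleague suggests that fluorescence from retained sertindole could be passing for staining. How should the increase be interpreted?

Let's draw what the colleague's explanation requires. Sertindole has to remain in the cells, absorb at 488 nm, and emit enough near 530 or 620 nm to rival bright stains. Retention is plausible, because it is a lipophilic amine that can accumulate in membranes and lysosomes despite washing. Excitation is where the argument fails. Its fluorescence comes from a substituted indole that absorbs in the ultraviolet, and it has no extended chromophore to absorb appreciably at 488 nm. Even heavy accumulation gives us very little signal if the laser cannot excite it.

Now we look at the pattern. All the cells were exposed to 15 µM drug, so retained fluorescence should broadly shift the whole population, probably along a diagonal if it entered both detectors. Instead, about 65% remain Annexin-negative, while the rest form distinct groups with and without PI. That is what we expect when cells expose phosphatidylserine and subsequently lose membrane integrity.

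We might also wonder about increased cellular autofluorescence after 36 hours of stress. That can happen, but it usually produces a modest shift, whereas Annexin staining typically lifts cells by roughly ten- to a hundredfold. It could nudge a few borderline events across a gate, but it is very unlikely to create a separate population accounting for 30 percentage points. An unstained, drug-treated tube at the same settings would answer both concerns cheaply, and we expect it to sit close to unstained vehicle cells.

We should interpret the rise from 5% to 35% as real sertindole-induced cell death, consistent with apoptosis. We report the Annexin-positive, PI-negative cells as early apoptotic and the double-positive cells as late apoptotic or necrotic. Claiming caspase dependence would take separate evidence, but drug fluorescence is not a credible explanation for this increase.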